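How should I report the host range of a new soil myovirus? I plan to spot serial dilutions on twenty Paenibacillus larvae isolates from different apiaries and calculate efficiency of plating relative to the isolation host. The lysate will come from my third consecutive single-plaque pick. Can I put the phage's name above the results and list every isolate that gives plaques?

You could end up crediting one phage with two phages' hosts. A soil myovirus stock can retain two unrelated phages through three plaque picks.

Sequence the lysate you spot, assemble all reads de novo, and check every well-covered contig and any questionable stretches of reads. With one phage genome and no mixed bases, use the phage's name, confirming sparse plaques on new hosts by PCR. Otherwise, try separating the members, then verify and retest each. Until then, head the table with the stock's name.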